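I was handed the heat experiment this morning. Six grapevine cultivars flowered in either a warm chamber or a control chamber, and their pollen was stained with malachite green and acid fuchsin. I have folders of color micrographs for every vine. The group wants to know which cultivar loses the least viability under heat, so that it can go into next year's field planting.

My answer will be a difference between percentages, so I need to think about what enters them. The total comes from the red channel, and the viable count comes from cytoplasm visible in green. I am tempted to use one small size cutoff throughout, to catch the shriveled grains.

But some cultivars have little fuchsin-positive balloons on their viable grains, probably cytoplasm pushed out during staining. Those would add to green alone. If a heated sample were truly 50% viable, one counted balloon per five viable grains would make it read 60%. I cannot assume that subtraction cancels this. Even an equal balloon rate in both chambers would stretch that cultivar's loss in percentage points, and its replicates could still agree beautifully.

First I'll look through raw pictures of all six cultivars from both chambers. Then I'll split the channels, threshold red and green individually, dilate, fill holes, erode, and run a watershed. I'll label aborted grains, viable grains, and balloons myself and measure them.

The decision that matters is where the two minimums go. Red must reach below my tiniest aborted grain. Green belongs just under my tiniest real viable grain, whichever cultivar and chamber supplies it. That costs me no aborted grains, because red still holds them.

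I'll keep the maximum area roomy and circularity at 0.40–1.00. For each sample I want about 1,000 grains, from fields of roughly 30–280, and I'll compute 100 × summed green / summed red.

I don't know how much the higher cutoff will change here, so I'll run both green settings and see what vanishes. On overlays, every surviving green object should be an entire grain with a red counterpart. I'll also check each cultivar against hand counts, and use those wherever balloons are as large as viable grains.

Then I can compare heat losses, remembering that germination would need its own test.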